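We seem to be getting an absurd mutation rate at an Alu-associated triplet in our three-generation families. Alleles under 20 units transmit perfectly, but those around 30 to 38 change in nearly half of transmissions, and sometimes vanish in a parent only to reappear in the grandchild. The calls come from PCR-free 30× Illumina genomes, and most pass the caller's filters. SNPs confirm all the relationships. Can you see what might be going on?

This is almost certainly mostly genotyping error. An allele that vanishes in a parent and returns in a grandchild has probably been missed in the parent. In an Alu, short reads can often miscall alleles of this length even though they fit within a read.

The likeliest cause is too few spanning reads. At 30 to 38 units, the repeat takes up 90 to 114 bases of a 150-base read. Once you allow for anchoring on both sides, 30× coverage leaves only a handful per allele, sometimes none. The caller then estimates the length from partial reads or reports a homozygote for the shorter allele, and either call can pass filters.

The Alu probably makes this worse, because reads anchored only in it can be lost to other copies or recruited from them. Also check whether the locus definition includes the Alu's poly-A tail or an interruption, since variation there can be counted as triplets.

To tell these apart, inspect about ten discordant trios, using REViewer if the calls came from ExpansionHunter. Few spanning reads, wide confidence intervals and apparently homozygous parents point to dropout. Low mapping quality, mismatched flanks or mates on other chromosomes point to mismapping. Length differences within the tail point to the definition. Phasing nearby SNPs will also show whether the skipped parent carries the haplotype on which the allele reappears.

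Then correct the boundaries if needed and require several spanning reads per allele, with uniquely mapped mates. Treat anything less as missing, including homozygous calls with suspiciously low support. This will discard many long alleles, so I wouldn't estimate a rate from what remains.

For that, sequence long-read amplicons from everyone you're comparing, including concordant families, since a missed allele can look like a clean homozygote. Put the primers in unique sequence outside the Alu, aim for a few thousand reads per person, and use one basecalling model throughout. PCR can favour shorter alleles too, so inspect the reads wherever a call conflicts with the gel or SNP haplotype.

Depth doesn't make nanopore counts exact, so also size a subset, including every apparent mutation, by fluorescent PCR and capillary electrophoresis, with relatives on the same plate. The tail may blur those peaks. Alleles this long may be somewhat unstable, but count only the changes that survive independent sizing.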